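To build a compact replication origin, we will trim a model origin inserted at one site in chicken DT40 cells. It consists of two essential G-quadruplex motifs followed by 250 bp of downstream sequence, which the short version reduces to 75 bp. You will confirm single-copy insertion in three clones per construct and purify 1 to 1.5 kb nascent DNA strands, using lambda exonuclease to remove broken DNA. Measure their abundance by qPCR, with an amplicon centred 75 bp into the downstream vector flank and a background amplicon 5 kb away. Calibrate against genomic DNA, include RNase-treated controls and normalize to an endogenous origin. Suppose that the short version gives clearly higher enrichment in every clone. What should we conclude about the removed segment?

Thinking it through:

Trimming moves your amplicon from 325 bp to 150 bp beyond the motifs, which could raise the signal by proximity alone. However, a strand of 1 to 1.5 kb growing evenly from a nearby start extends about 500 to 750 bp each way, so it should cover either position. Yet can you count on even growth from one nearby start? Scattered starts or lopsided strands could put your two amplicons at different heights on the same peak. Your RNase controls would not object, because the strands would be genuine, and every short clone would enjoy the same advantage.

No calculation from your design gives the steepness of that peak. It has been found experimentally that a shift as small as yours can roughly double the reading near quadruplex motifs. That knowledge has a narrow base and the mechanism is unsettled, so you cannot simply divide your result by two.

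You may conclude that initiation survives the deletion, but I would not yet call the removed DNA inhibitory. Keep the present amplicon for the long construct and move the short construct's amplicon another 175 bp downstream, so that each sits 325 bp beyond the motifs. Correct for the new pair's efficiency with genomic DNA, and check a second matched distance in case initiation has moved. I suspect that the difference will shrink.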